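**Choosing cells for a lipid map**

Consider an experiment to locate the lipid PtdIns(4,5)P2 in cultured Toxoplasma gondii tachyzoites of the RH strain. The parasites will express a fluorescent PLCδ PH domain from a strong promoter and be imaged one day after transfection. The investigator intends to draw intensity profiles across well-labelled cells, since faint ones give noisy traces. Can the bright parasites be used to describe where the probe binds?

They can. Bright expression is a known problem in RH tachyzoites with P4M and FAPP1-PH, two probes that bind tightly to a different lipid, PtdIns4P. At high levels, these often cause small vesicles carrying the cargo of dense granules, one of the parasite's secretory organelles, to gather near the apex. The probe labels the gathering, and an observer can mistake it for a normal compartment. Work with those probes therefore calls for a cargo stain compared across expression levels.

The deciding fact here is the identity of the probe. The PLCδ domain recognizes PtdIns(4,5)P2, and it does not cluster granule cargo in this strain and stage. The two lipids have similar names, but that gives no reason to discard the clearest cells or add a cargo stain.

The investigator should follow ordinary imaging practice: set the exposure so that no pixels saturate, subtract background, and keep acquisition settings constant between cells. The profiles can then be drawn across the well-labelled parasites and reported as planned.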